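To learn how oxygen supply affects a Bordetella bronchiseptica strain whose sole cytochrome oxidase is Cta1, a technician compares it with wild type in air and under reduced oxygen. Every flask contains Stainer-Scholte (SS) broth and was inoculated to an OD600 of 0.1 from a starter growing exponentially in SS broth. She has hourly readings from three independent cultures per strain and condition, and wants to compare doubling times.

A growth curve reflects both whether the inoculum starts growing and how quickly it then multiplies. The first can depend on the previous medium. Cta1-only colonies taken directly from Bordet-Gengou blood agar fail in SS broth, and need a passage on SS agar before their growth can be judged. These starters, however, were already multiplying in liquid SS. They faced no change of nutrients or format, so an extra plate would contribute nothing, and the ordinary calculation applies.

During exponential growth, biomass X increases in proportion to itself, so dX/dt = μX. Within the instrument's linear range, blank-corrected OD is proportional to X. Integrating gives

ln OD(t) = ln OD(t₀) + μ(t − t₀).

For each flask, plot ln OD against time and fit the straight portion, excluding any initial adjustment and the plateau. The slope is μ, and the doubling time is ln(2)/μ. Compare the strains within each atmosphere, treating independent cultures as replicates. If the mutant falls behind only under reduced oxygen, report an oxygen-dependent growth defect.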